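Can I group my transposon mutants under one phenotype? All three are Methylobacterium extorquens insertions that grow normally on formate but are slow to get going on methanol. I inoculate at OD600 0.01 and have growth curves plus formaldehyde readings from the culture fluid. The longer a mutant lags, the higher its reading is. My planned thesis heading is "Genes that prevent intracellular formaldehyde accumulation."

Your data do not yet justify that heading. Poor retention of metabolites could produce both a longer lag and severalfold more formaldehyde in the fluid, in perfectly viable cells with normal contents. You need to look inside each mutant, since they may differ from one another.

First raise your inoculum to about OD600 0.2, because a culture stuck at 0.01 supplies too little material. Run wild type alongside, and harvest 5 mL every two to three hours until growth starts. The internal peak may come hours before the external one.

Spin immediately and take off every drop, since leftover medium would make a leaky mutant look full. Break the cells by bead-beating in a small, measured amount of buffer, clarify, and quantify formaldehyde with the Purpald assay. Divide the amount in the whole lysate by the combined volume of the harvested cells. Plate dilutions at every harvest too.

Then group provisionally. Mutants that rise above wild type internally and die are candidates for toxicity. Those that stay normal and alive while releasing formaldehyde and formate are candidates for carbon loss.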